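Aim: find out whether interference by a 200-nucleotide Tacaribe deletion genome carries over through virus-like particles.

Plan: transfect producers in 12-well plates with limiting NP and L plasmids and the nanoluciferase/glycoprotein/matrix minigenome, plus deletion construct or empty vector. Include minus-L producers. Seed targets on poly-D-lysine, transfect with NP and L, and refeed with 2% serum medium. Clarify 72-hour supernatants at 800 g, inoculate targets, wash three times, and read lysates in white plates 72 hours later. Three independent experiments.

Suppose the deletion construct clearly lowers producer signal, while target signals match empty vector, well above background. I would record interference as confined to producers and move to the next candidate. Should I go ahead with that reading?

A drop in producer signal suggests less minigenome activity, and because that minigenome also encodes glycoprotein and matrix protein, it should tend to reduce particle output. Target signal might therefore fall even if the deletion genome were never packaged. An unchanged signal needs explaining.

Nanoluciferase carried over in the supernatant is one candidate, since an 800 g spin would not remove it. However, the targets are washed three times, and residual enzyme should broadly follow producer signal, making the deletion arm lower. Plasmid carryover is also an unlikely explanation, provided the background being exceeded is that of targets given minus-L supernatant.

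The stronger concern is that producers and targets may not be equally sensitive to interference. A short deletion genome probably competes for NP and L, which are deliberately limiting in producers. Targets receive their own supply, which is not stated to be limiting. Even identical plasmid doses could leave a surplus, because targets start with a few incoming genomes, whereas producers continually make templates from plasmid. A transferred deletion genome might then replicate at little cost to the reporter. Over 72 hours, reporter amplification could also reach a plateau that erases differences in particle input. A signal well above background shows that transfer works, but not that a reduction would be visible.

Recording interference as confined to producers therefore carries a substantial risk of a false negative, although it could prove correct. Hold that reading pending two checks. First, titrate target NP and L to a level at which directly transfected deletion construct suppresses the signal from control particles. Second, under those conditions, compare serial dilutions of both supernatants over a range where signal follows inoculum. If the arms still match, moving on is reasonable, with fair confidence that little interference carries over in this system.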